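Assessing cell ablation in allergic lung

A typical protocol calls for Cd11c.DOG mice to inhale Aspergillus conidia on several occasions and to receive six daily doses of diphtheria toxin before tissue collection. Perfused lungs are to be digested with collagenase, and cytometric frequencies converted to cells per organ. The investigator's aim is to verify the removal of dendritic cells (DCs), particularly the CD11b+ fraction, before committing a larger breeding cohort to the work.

Neither CD11b+ nor total DC numbers decrease under these conditions. Both include CD64+ inflammatory DCs, whose accumulation hides a real decline in conventional DCs.

Verification therefore requires three distinct counts: XCR1+ cDC1s, Mgl2+ (CD301b+) cDC2s and CD64+ DCs. Exclude macrophages by MerTK and Siglec-F so that CD64+ DCs are retained. Express each subset as a number and a percentage, using identically challenged, toxin-injected wild types as the reference. When conventional subsets contract and the inflammatory subset grows, regard the toxin as effective, document both effects and proceed.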